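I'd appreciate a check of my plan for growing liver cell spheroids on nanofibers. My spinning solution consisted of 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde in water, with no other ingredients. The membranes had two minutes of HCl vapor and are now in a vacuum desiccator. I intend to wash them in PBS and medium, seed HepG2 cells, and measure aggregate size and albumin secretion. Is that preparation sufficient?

Yes, go ahead with your ordinary washes. The choice of first liquid becomes critical when a short adhesion peptide has been blended into fibers like these. In that case water or medium draws the peptide out unless the cured membranes first spend about 12 hours in 1 M NaOH. Your solution contained no peptide, so there is none to retain, and the weak adhesion of plain PVA is what encourages the aggregates you want.

1. Wet a spare piece in PBS overnight and check that it remains intact, which shows that the cure was adequate.
2. Pass the remaining membranes through several generous changes of sterile PBS to remove acid and unreacted glutaraldehyde.
3. Switch to culture medium and keep replacing it until contact with the membranes no longer changes its pH.
4. Incubate an offcut in medium and apply that extract to an ordinary HepG2 monolayer. Should viability fall relative to fresh medium, add a glycine quench and more washes, then check again.
5. Secure the membranes in an eight-well plate, expose them to ultraviolet light for 12 hours, and condition them in medium at 37 °C for 6 hours.
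6. Try 30,000, 60,000 and 100,000 cells per well, each in 500 µL, since seeding density affects aggregate size.
7. Photograph the wells daily and measure diameters. Collect medium over a fixed interval for albumin, and normalize to viable cell number.

Expect the cells to settle loosely at first and gather into clusters over a day or two. Those clusters will be easy to dislodge, so carry the plates gently and exchange half the medium at a time from the edge of each well, accounting for carryover in your albumin calculation. Use a viability stain on the larger spheroids, whose centers can run short of oxygen.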